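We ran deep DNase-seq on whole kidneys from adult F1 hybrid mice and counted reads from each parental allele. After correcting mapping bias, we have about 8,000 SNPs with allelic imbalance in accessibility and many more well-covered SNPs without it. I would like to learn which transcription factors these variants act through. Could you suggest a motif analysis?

Test motifs separately within each kidney cell type's open chromatin. A factor confined to the collecting duct acts at few sites, so in a kidney-wide comparison, unrelated variants and nonfunctional matches swamp it. Measuring alleles within one animal does not prevent this.

1. Define region sets from an adult mouse kidney single-cell ATAC atlas, keeping broadly open regions separate. Another strain will do, since you only need coordinates.
2. In each set, compare imbalanced SNPs with tested, balanced SNPs **from that same set**. Genome-wide controls would make the cell type's normal motif content look like a genetic effect.
3. Subtract the less accessible allele's motif score from the more accessible allele's. Call absolute differences above 2 altered, and try nearby cutoffs.
4. Run Fisher's exact test on imbalance against alteration, correct across all motif and set pairs, and group similar motifs.
5. Sum the differences over each set's imbalanced SNPs. Positive totals suggest opening, and negative totals suggest closing.

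Also run the kidney-wide test, which captures broadly acting factors and shows what splitting added. Naming the bound protein requires binding or perturbation data.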